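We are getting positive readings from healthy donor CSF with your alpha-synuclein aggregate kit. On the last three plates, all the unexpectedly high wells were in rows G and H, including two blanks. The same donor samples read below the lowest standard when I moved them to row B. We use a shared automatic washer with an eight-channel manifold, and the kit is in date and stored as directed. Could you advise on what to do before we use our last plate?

The likeliest cause is partly blocked washer channels serving rows G and H, leaving conjugate behind. High blanks there, and donors reading low in row B, point away from the CSF or kit.

Please test the washer with an ordinary spare plate first:

- Dispense 300 µL per well, compare levels, then aspirate. Underfilling in G and H indicates blocked dispense pins, while leftover liquid indicates blocked aspiration pins or a tilted manifold. Clear the pins with the maker's cleaning wire, level the manifold, flush and retest.
- Check for contamination by washing a clean plate and adding substrate. Signal in G and H means the manifold needs decontaminating. Rinse thoroughly afterwards, as bleach residue interferes.
- If both tests pass, check the matching channels of your multichannel pipette and the plate seal along that edge.

For the last plate, I would wash by hand unless you have found and fixed the fault. Follow the kit's wash schedule, typically four or five 300 µL washes, and tap the plate on clean paper after each. If it has removable strips, run one strip of blanks first to confirm that A to H read evenly.

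Treat the earlier G and H results as invalid, and recheck any curves with standards in those rows. If you run short of wells for repeats, send the plate maps and lot number to the supplier's technical support.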